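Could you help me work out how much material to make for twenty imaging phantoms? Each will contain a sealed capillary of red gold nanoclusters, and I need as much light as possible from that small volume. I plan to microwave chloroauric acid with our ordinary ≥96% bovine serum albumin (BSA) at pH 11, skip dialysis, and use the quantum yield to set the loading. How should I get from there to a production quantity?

Change the protein before fixing the loading. In this synthesis, non-defatted ≥96% BSA gives roughly 30% lower quantum yield than non-defatted ≥98%, so you would be sizing production around a needlessly dim emitter. The latter is the best choice straight from the bottle, but the highest yield comes from defatted ≥98% BSA plus palmitic acid, which improves that protein's yield by about a quarter. This holds for Sigma-Aldrich albumin; with another supplier, take the same dose as your starting value.

Using deoxygenated deionized water, prepare 1 mL of defatted BSA at 40 mg/mL. Add 62 µL of 15 mg/mL palmitic acid in ethanol, which is six equivalents. Stir hard for 90 seconds with 1 mL of 10 mM chloroauric acid, then for another 90 with 0.2 mL of 1 M NaOH. Microwave for 10 seconds at 150 W, rest for 20 minutes, and refrigerate.

On day four, measure the yield and find the loading that gives your target signal in one capillary. Multiply by twenty, and make that quantity with the supplemented recipe.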